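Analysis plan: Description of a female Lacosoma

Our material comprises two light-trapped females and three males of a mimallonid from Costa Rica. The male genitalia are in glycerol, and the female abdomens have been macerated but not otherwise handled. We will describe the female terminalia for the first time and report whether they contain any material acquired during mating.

Scoring finished preparations could misreport full pouches as nearly empty, because extension can eject most of the loose setae held beside the papillae anales. We will therefore score fullness from dorsal and ventral photographs of the retracted, unbrushed, unflushed terminalia. We will then extend slowly, retain each side's contents separately and repeat the images. Recovered setae will be compared with the males' deciduous setae and the females' own, using separate tools for each sex. Since the frequency of such loss is unknown, each image pair will serve as our check. Empty pouches will not be scored as evidence of virginity.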